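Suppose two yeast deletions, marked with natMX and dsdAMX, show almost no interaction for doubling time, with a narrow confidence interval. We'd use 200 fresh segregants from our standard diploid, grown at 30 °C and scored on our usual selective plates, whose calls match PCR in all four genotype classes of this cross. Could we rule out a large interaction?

**Best answer:** A null result between indirectly assigned groups invites caution, because swapped members pull the groups together. That is a real concern with dsdAMX, where plate scoring can, for unknown reasons, err much more than antibiotic scoring. Parental controls and ratios can miss it.

Hiding a large effect this way takes frequent miscalls, however, and your plates agree with an independent molecular test across these very genotypes on this medium. Those are the conditions under which plate scoring alone is reasonable.

So yes, for doubling time under your growth conditions. Score the plates as usual, fit the interaction, and report its confidence interval as the limit on how large it could be.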